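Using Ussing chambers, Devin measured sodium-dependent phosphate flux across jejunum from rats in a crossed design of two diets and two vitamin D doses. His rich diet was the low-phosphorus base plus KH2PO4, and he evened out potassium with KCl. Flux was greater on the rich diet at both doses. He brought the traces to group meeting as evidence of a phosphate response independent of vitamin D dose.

Devin varied acidity along with phosphate, since KH2PO4 carries an acid load that KCl lacks. Recording in buffered chambers cannot undo what the animals ate.

He needs another diet containing about three moles of dibasic salt for every two of monobasic, with cations equalized and both it and the base adjusted to a slurry pH of 7.2. Matching pH has failed to reproduce similar rises in vesicles, though that support is sparse and reports conflict. Feeding all three diets concurrently will show whether his effect survives. Meanwhile, he should call it an effect of the KH2PO4 diet.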